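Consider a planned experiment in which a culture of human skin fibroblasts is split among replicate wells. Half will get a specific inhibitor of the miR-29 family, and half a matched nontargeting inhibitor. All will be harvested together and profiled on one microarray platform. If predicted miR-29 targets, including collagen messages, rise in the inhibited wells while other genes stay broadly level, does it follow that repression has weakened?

An array signal arises from a transcript's production, its removal and its probe's response. For gene g, write the log signal as y(g) = b(g) − r(g) + noise, where r is repression by miR-29 and b collects everything else.

Comparing a target set with other genes in one sample gives the difference in mean b minus the difference in mean r. Those terms cannot be separated from that profile. This is the setting where raised targets mislead: in mouse tissue arrays, their microRNAs are not detectably scarcer than those with unshifted targets, for reasons that remain unsettled.

The fibroblast design instead subtracts each gene from itself. With a specific inhibitor and a matched control, the gene's baseline cancels, leaving the expected direct effect:

y(inhibited) − y(control) = r(control) − r(inhibited).

A positive shift across the targets thus means that r has fallen. Calculate the log fold changes, compare targets with nontargets by a one-sided rank sum test, and report a rise as weakened repression by miR-29.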